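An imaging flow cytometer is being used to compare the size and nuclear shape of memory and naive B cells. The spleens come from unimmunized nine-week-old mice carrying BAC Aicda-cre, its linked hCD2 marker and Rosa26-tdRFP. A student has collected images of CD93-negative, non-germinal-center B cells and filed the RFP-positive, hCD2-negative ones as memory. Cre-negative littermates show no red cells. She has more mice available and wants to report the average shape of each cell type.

**Question 1. What might her memory folder actually contain?**

It may contain mostly naive cells. Developing B cells can make enough Cre to switch on a sensitive reporter without staining for hCD2. They lose CD93 as they mature but stay red, so excluding transitional cells leaves their descendants in the folder. A camera cannot tell when recombination happened, and littermates without Cre cannot reveal labeling that requires it. Her two averages could therefore look alike even if memory cells differ.

**Question 2. How can she estimate the size of the problem?**

For each spleen, she should measure the red fraction of CD93⁺CD23⁺ IgM-high T2 cells, b, and of mature non-germinal-center cells, f. The ratio b/f approximates the share of mature labeling inherited from development, provided labeling is stable and labeled cells survive equally well. A ratio near one means that color alone barely selects for memory. Findings differ among laboratories, so she must check this for her own driver, reporter and age group.

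**Question 3. Which images should she analyze instead?**

She needs cells with a second sign of memory. After staining fresh samples, she should select focused, live singlets that are CD3⁻CD19⁺B220⁺CD138⁻, then CD93⁻CD43⁻, then CD38⁺GL7⁻, and finally RFP⁺hCD2⁻. She can presort if channels are limited. Within this parent gate, IgM⁻IgD⁻ cells, preferably IgG⁺ or IgA⁺, supply the switched memory images. A separate unswitched set requires excluding marginal zone cells and selecting IgM⁺ cells with CD73, CD80 or PD-L2.

She should state that marker-negative memory is missed, and use more spleens if images are scarce. To check enrichment, she can sort matching populations and compare the fraction of mutated JH4 intron sequences with those of unlabeled naive and germinal center cells. That comparison does not establish purity.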